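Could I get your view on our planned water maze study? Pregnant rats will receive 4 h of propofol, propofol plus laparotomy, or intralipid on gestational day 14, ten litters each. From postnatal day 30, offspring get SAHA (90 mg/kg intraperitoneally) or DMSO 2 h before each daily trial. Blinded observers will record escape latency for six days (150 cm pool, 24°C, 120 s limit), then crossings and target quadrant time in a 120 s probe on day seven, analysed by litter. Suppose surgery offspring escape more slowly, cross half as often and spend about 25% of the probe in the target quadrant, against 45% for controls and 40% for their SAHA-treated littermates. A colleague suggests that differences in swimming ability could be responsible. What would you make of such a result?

I'd first ask what a weak swimmer with an intact memory would do. It would take longer to reach the platform and cross its position less often, simply because it covers less water. Prenatal surgery could conceivably affect motor development, and SAHA or DMSO could affect activity, so your colleague has a fair point about those two measures.

Quadrant time behaves differently. A slow rat that knows the location still concentrates its search there, whereas 25% is exactly chance. Could a slow journey from the release point explain it? Dropping from 45% to 25% that way would mean losing over 50 seconds of the probe, in a pool that a young rat crosses in roughly ten. That would take gross impairment, prolonged floating or persistent wall hugging, which your observers should readily notice. A modest speed difference won't do it.

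Then I'd consider whether SAHA merely improves swimming. Faster random searching would add crossings, but it would leave quadrant time near 25%. Reaching 40% requires a preference for the right place, and any sedation or malaise from the drug would tend to work against that improvement. The DMSO-treated littermates also account for the injections and vehicle.

I would read this as impaired spatial learning or memory in the surgery offspring, substantially improved by SAHA, with swimming ability an unlikely explanation. I'd lead with the quadrant result and use latency and crossings as support. If you record the trials, swim speed and paths would answer your colleague directly, but the design can stand. The propofol-only group will tell you how much of the deficit comes from anaesthesia and how much from adding surgery, and the SAHA-treated controls will show whether the benefit is specific to the deficit or a general enhancement.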